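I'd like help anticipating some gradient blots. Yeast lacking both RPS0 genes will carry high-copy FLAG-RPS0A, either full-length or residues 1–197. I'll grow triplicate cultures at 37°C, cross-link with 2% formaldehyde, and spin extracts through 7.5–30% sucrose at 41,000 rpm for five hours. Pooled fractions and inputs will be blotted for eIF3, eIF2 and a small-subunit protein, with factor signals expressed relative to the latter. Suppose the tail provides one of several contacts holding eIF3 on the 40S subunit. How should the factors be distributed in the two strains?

If the tail is one of several contacts, I expect removing it to weaken eIF3 binding while leaving some intact. Because eIF3 helps recruit and stabilise eIF2 on the small subunit, I also expect some loss of eIF2, although eIF2 has ribosomal contacts of its own.

My first question is whether cross-linking could hide a partial defect. The method was developed for yeast preinitiation complexes, which otherwise shed factors during centrifugation, and it relies on rapidly fixing the complexes present in chilled cells. These are the same complexes, and the remaining contacts offer plenty of sites for cross-linking. To erase the difference, fixation would have to drive weakly bound factors onto nearly all available subunits. With a brief, cold, quenched treatment, I think some compression of the difference is much more likely than its disappearance. The long spin suits this purpose, resolving the 40S region from free factors while heavy polysomes run to the bottom.

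I also wonder about the denominator, because Rps0 participates in 40S maturation. Fewer subunits would lower factor signals without any binding defect, but dividing by a small-subunit protein in the same fractions largely handles that. Immature particles could still dilute the ratio, though they would need to form a substantial share of that peak. Residues 1–197 retain the conserved body of the protein, so I would not assume a severe maturation block. A 20S pre-rRNA measurement would be useful if the subunit profile looked markedly abnormal.

I therefore expect the full-length strain to show clear eIF3 and eIF2 peaks in the 40S fractions, plus free pools higher up. The truncated strain should show a partial reduction in eIF3 per 40S subunit, with a similar or smaller reduction in eIF2. The displaced factors should appear in lighter fractions, as free factors or multifactor complexes, while input levels remain about the same.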